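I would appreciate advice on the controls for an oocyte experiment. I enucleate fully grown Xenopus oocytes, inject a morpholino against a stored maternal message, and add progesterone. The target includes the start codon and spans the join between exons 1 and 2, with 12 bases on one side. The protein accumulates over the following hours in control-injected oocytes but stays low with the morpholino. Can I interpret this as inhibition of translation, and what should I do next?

Yes, that is the appropriate reading. A target like yours deserves extra attention in cells that are making and splicing the transcript. There, roughly 12 matching bases at an exon boundary can cause intron retention, although this is not widely documented. Binding within an internal exon can likewise cause skipping, even at the start codon. Those experiments need RT-PCR for lengthened and shortened products.

You removed the nuclei before injecting, however. The stored message is already spliced, and no new precursor is being supplied, so neither event can explain your result.

Proceed with the standard controls. Repeat the experiment with oocytes from different females, using an equal dose of control oligo and the same progesterone timing. Load equal oocyte equivalents and normalise the blot to a stable protein. Check that general protein synthesis continues, to exclude injection damage or toxicity. Then confirm the reduction with a non-overlapping morpholino in the 5′ UTR. If these agree, report that the oligo inhibits translation of the maternal message.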